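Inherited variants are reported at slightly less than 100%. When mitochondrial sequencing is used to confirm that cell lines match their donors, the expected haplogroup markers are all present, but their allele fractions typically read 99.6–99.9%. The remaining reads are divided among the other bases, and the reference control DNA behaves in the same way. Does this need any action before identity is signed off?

No action is needed, and you can sign off identity, provided each line matches its donor's variants. Fractions of 99.6–99.9% are what homoplasmic variants normally look like in sequencing data. Base-calling and amplification errors contribute a few wrong reads per thousand, and yours are spread among the other bases and appear equally in the control, as expected for background error.

A second person's DNA would look different. The minor reads would consistently carry one particular allele at the positions where the two people differ, at similar fractions, and together they would suggest another haplotype. True heteroplasmy would also favour one alternative base.

For the record, state your homoplasmy threshold, commonly 95% or higher, and note that the residual reads are comparable to the control. Include the donor's private variants in the comparison if you have them, since unrelated people can share a haplogroup. Mitochondrial sequence cannot reliably separate maternal relatives, so use STR profiling if any of your donors are related in that way.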